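A honey bee walks toward a junction, with blue light on one side and ultraviolet on the other. The lamps are adjusted so that bees spend equal time in each. Yet most enter blue first, and ultraviolet probably catches up by keeping its visitors longer. Whenever a score has two ingredients, a marked change in one can be offset by the other.

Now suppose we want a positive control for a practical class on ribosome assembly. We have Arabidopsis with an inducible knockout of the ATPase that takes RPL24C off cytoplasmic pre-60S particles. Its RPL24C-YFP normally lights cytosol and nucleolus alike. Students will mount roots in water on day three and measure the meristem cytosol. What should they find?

Their score has two ingredients as well. Brightness stands where total time stood, with bound protein as first choice, the thing we care about, and free protein as length of stay. The resemblance is purely logical. It tells us that bound protein can increase without the cytosol brightening, but it can't tell us where the total will go.

That you have to know. In yeast and human cells it rises. In these roots it falls, and we don't know why. Our students would decide that the control had failed.

With bees, you can watch first choices directly, but an ordinary image won't distinguish bound from free. So change the reporter. Give the class YFP-NOG1-1, which is scarce in normal cytosol and, going by yeast, stays aboard until RPL24C leaves. With matched settings and background subtracted, they should see cytosolic gain. Validate the line beforehand by confirming that RPL24C is enriched in its cytosolic 60S fractions.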